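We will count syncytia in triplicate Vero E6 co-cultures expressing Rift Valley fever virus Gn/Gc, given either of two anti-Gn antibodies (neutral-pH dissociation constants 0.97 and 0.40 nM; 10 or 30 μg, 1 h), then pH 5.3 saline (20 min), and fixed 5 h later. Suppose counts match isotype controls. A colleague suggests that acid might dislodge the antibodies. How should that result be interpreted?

Let's draw what this assay asks. Gn/Gc is already on the cell surface, the cells are already touching, and acid triggers fusion. We have bypassed attachment and uptake, so we are testing whether bound antibody stops the fusion step.

Could acid strip the antibodies first? Neutral-pH affinities can't exclude it, especially if a histidine sits in the binding interface. But pH 5.3 is mild compared with the pH 2.5 to 3 we normally need to elute antibodies. If we assume roughly a millilitre or less, our doses give at least 70 to 200 nM, so accessible epitopes should start essentially saturated. Both tight binders would then have to be unusually acid-sensitive, which is possible but not the likeliest explanation.

Now let's suppose that they do let go. The virus normally fuses in late endosomes at a similar pH, so an antibody that falls off here would probably fall off there too. Staying bound in acid is part of the job of blocking fusion. We also have a simpler explanation available: Gc is the fusion protein, and an antibody can bind Gn tightly without preventing Gc from rearranging.

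Provided the isotype wells show clear, countable, acid-dependent syncytia, we should report that neither antibody detectably inhibits Gn/Gc-mediated cell fusion at these doses. They could still neutralise at another step, such as attachment. Comparing surface-bound antibody after 20 minutes at pH 5.3 and pH 7.4 would answer our colleague's mechanistic question, but the conclusion doesn't depend on it.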